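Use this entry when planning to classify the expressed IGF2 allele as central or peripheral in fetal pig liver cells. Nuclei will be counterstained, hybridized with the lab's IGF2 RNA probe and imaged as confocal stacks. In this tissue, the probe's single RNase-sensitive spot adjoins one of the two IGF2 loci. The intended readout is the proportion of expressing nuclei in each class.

1. Accept the spot as marking the active allele. Position measurements go wrong when a spot lies away from its gene, as most single H19 spots do in fetal pig muscle. This IGF2 spot adjoins its locus, so that concern does not apply.
2. Outline the nucleus and locate the spot in 3D, because projections lose depth.
3. Divide the spot's distance from the nuclear centre by the radius along that direction, to allow for nuclear size.
4. Apply one central–peripheral boundary throughout for consistency, and report the proportions as active allele positions.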